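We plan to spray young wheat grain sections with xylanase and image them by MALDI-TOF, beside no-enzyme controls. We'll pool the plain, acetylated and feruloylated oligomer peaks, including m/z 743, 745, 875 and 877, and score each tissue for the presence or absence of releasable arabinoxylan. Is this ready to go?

You're assigning closely related molecules by mass, so I checked whether one could be counted as another, which would exaggerate the rarer form. It can. Young wheat is heavily acetylated, and the M+2 isotopes of 743 and 875 cover the feruloylated peaks at 745 and 877. Anyone mapping ferulate would need to add acetylxylan esterase.

For that confusion to change a conclusion, though, the two species must mean different things for the question. Both of yours are fragments of arabinoxylan, and you're asking only whether it is released. Either one correctly gives a yes. Go ahead with xylanase alone, and score the pooled signal against your controls.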